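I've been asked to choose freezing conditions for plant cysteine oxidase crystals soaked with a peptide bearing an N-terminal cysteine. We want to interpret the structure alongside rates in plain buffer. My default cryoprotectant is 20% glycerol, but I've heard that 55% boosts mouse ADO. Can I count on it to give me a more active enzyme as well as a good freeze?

A cryoprotectant can change the catalysis that a structure is meant to explain. Without glycerol, mouse ADO oxidizes dilute cysteamine about sevenfold slower than in 55%, while sucrose and PEG-200 inhibit it. Extending that benefit to a plant enzyme is a guess, and peptides might gain little even with ADO.

I'll measure initial peptide oxidation in triplicate at 0%, 20% and 55%, using enzyme-free blanks and glycerol-matched standards. If glycerol helps beyond the scatter, I'll take the best level the crystals tolerate. Otherwise, I'll keep 20%. Either way, I'll run the accompanying kinetics at that percentage.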